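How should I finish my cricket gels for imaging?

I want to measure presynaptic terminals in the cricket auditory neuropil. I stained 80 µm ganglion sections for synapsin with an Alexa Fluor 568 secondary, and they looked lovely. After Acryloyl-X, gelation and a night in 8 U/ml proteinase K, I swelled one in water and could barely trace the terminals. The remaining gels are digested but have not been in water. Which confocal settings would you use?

Best answer: Before adjusting the microscope, put those remaining gels through both antibodies again. Processing removes fluorescence, and swelling by a linear factor E dilutes what remains by E³, about 36-fold at 3.3. Extra gain amplifies noise too, and extra laser power speeds bleaching.

Although proteinase K cuts proteins, it need not destroy every binding site. Some epitopes may become easier to reach, and fragments of your first primary may capture new secondary.

Rinse the enzyme out thoroughly with PBS. Apply your primary at its original concentration and duration, typically 1:50 for synapsin, for two days at 4 °C in PBS with 0.2% Triton X-100 and 2% goat serum. Wash, then give the secondary two days at 4 °C, at 1:250 in PBS with 1% goat serum. Wash again and expand through six 15-minute water changes.

Support for this is qualitative and comes from honeybees. Compare restained and once-stained cricket gels at matched settings and depths, multiplying background-subtracted means by E³. Include tissue that never saw primary, and drop the step if only background rises.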